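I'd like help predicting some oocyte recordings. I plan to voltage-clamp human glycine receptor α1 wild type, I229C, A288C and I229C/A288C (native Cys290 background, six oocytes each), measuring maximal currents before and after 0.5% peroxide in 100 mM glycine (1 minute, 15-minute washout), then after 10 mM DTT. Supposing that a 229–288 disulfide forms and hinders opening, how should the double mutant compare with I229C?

The prediction depends on which cysteine pairs each construct can form. The double mutant can join position 229 in the first transmembrane helix to 288 in the third, whereas I229C lacks that partner. Peroxide should promote the disulfide, which will survive washout, and DTT should break it.

One concern is that native Cys290 could pair with 229, so that the effect is assigned to the wrong bond. However, two residues along an alpha helix amount to a rotation of about 200 degrees. If 288 faces 229, then 290 points roughly the opposite way, and a substantial twist or local unwinding would be needed to bring it within bonding distance. Moreover, I229C already contains both 229 and Cys290, so that bond would reveal itself in the single mutant. To mislead, it would have to form only when A288C is also present, which is much less likely than direct pairing of the engineered cysteines.

A second concern is that desensitisation from 100 mM glycine, or peroxide and DTT acting elsewhere on the receptor, could change the current. The 15-minute washout should allow substantial recovery, and wild type and both single mutants receive the same treatment. Such effects would have to be both large and confined to the double mutant to imitate crosslinking, which is unlikely.

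The double mutant should therefore show a clear fall in maximal current after peroxide that persists through washout and is largely reversed by DTT. I229C should stay near its starting current throughout, as should wild type and A288C. Each oocyte is best expressed relative to its own initial response, and the size of the fall will depend on how many bonds form and how strongly they hinder opening. If some formed spontaneously before recording, DTT may lift the double mutant above its initial current, which would support the same interpretation.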